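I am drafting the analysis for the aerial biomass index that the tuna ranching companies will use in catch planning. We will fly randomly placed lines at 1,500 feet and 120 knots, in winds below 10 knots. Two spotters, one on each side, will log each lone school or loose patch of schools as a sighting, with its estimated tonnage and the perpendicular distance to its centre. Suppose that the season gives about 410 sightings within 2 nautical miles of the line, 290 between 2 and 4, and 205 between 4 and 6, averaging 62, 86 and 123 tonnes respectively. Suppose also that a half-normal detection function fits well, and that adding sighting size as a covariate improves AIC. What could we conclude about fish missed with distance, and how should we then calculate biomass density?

At first sight, we have ordinary size-biased detection: sightings halve with distance, small ones drop out, and a size covariate corrects for the loss. But our index concerns tonnes, so we should check those.

The three equally wide bands contain 410 × 62 = 25,420 tonnes, 290 × 86 = 24,940 tonnes and 205 × 123 = 25,215 tonnes. Random lines should put about equal biomass in each, and we record just that. If we were simply missing smaller schools, their tonnage should disappear too. Could they be too small to matter? Possibly, but then there is little biomass to restore.

We also have to ask whether a sighting means the same thing near and far. Spotters may log nearby schools separately but merge distant ones into patches. That would give fewer, heavier sightings with unchanged total tonnage. It could also produce both the good half-normal fit and the improved AIC, so neither establishes that fish were missed. Correcting those counts risks adding fish already included in the patches.

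Could overestimated distant tonnage, or poor visibility beneath the aircraft, conceal a real decline? We cannot exclude either, although the errors would have to cancel rather neatly across three bands. Sampling noise from a few huge patches could also hide a modest loss.

We should therefore use a strip estimate extending 6 nautical miles each side. For total line length L in nautical miles, density is (25,420 + 24,940 + 25,215)/(12L) = 75,575/(12L) tonnes per square nautical mile, with uncertainty from resampling whole lines. This indexes surface-visible biomass, since deep fish escape us at every distance.

We can be fairly confident that little tonnage is lost with distance, and less sure that grouping is the reason. Before the companies rely on it, we should fly over a sample of distant sightings to recount their schools and re-estimate their tonnage close up.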